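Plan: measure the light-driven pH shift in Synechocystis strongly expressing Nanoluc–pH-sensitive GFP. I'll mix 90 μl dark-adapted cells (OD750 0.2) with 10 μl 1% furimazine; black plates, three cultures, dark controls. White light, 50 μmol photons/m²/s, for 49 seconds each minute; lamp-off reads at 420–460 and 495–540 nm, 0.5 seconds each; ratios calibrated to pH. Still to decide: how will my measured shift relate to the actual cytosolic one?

The signal starts as cytosolic pH, which sets the GFP's protonation almost immediately. Some of the light-driven shift could relax once the lamp goes off, but carbon fixation and ion transport sustain it over longer periods than a prompt one-second read. Furimazine consumption then dims both colours together, scarcely changing their ratio between consecutive half-second reads.

On leaving the cell, more blue than green is lost to pigments. The suspension is dilute and shallow, and absorption within cells is essentially constant between darkness and light. This mainly offsets absolute pH, although a nonlinear calibration can pass a modest error into the shift. Calibration in pH-clamped cells removes that error.

At the detector, afterglow or spontaneous furimazine emission could add photons. Either would need to reach several percent of a channel's signal to matter. Delayed chlorophyll emission lies around 680 nm and beyond, outside both windows, and furimazine background is normally orders of magnitude below strongly expressed Nanoluc. Black plates limit light from neighbouring wells.

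The measured shift should therefore follow the actual cytosolic shift in direction and approximate size, with an alkalinisation expected in light. It represents the response to this intermittent illumination, averaging about 41 μmol photons/m²/s, with reads taken promptly after lamp-off.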